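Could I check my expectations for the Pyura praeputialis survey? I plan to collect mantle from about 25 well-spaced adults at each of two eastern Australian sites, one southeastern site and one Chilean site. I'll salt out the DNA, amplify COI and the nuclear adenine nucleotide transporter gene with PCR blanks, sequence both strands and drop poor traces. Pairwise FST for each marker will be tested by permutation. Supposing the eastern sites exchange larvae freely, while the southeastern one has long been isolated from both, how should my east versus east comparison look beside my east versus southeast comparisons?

FST measures how much genetic variation lies between sites. Free larval exchange makes the two eastern collections effectively samples of one gene pool, whereas long isolation lets drift and mutation separate the southeastern population from both. The question is whether the methods could hide that contrast.

One concern is the discarding of poor traces. If the transporter amplicon spans an intron, animals carrying alleles of different lengths will give overlapping peaks beyond the indel. Dropping them would selectively remove heterozygotes, reduce the sample and skew allele frequencies. However, the same filter acting on the same eastern gene pool should skew both sites alike, and it would not make alleles confined to the southeast appear in the east. Losses would have to be severe to obscure long isolation, and COI, being mitochondrial, escapes this problem. Traces that turn double at a consistent position are still worth resolving from the two reads, since this improves the nuclear estimate.

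A second concern is high haplotype diversity. If most animals carry different haplotypes, FST based only on haplotype frequencies stays small even when sites share none. This could shrink the values considerably, but is unlikely to reverse their order. The distance-based version, ΦST, captures the accumulated sequence divergence and avoids most of that compression.

The east versus east comparison should therefore give FST near zero, possibly slightly negative, and usually a nonsignificant permutation test. Both east versus southeast comparisons should be clearly higher, similar to each other and probably significant with about 25 animals per site. Both markers should show this pattern, although COI may show it more strongly because its smaller effective population size speeds drift. The Chilean sample does not enter these three pairwise estimates.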